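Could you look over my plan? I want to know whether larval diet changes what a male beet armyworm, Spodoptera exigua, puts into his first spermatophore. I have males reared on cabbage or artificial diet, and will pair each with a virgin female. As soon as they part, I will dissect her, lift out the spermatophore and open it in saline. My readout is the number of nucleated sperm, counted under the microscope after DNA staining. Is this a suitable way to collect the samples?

A dissected spermatophore has formed amid female secretions, which rinsing may not remove. That matters when you are assigning proteins or their cleavage to the male. For those questions, you would remove his mate five minutes into copulation and let him finish the spermatophore outside her, where cleavage can still occur, apparently through his own proteases.

You are counting sperm, however, and a virgin female contributes none. Go ahead with full matings. Dissect promptly, before sperm leave for storage, reject torn spermatophores, and keep male age the same across diets.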